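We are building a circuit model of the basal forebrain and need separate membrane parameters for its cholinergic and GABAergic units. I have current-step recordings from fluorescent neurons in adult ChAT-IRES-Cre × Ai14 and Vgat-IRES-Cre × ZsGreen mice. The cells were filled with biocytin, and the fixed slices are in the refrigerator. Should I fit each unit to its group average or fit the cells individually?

Fit cells individually, but establish their identities first. An inherited reporter records Cre expression throughout life, and your Vgat cross can label a majority of the cholinergic neurons in this area. Grouping by color could therefore give your GABAergic unit partly cholinergic properties.

Stain the stored slices for biocytin and ChAT, and remove ChAT-positive cells from the GABAergic fits. Treat the remainder as provisional, since whole-cell recording can weaken staining.

For a cleaner dataset, give adult Vgat-IRES-Cre mice about 30 nl of Cre-dependent mCherry AAV and record after four weeks. Confirm Vgat mRNA by in situ hybridization, and check that Cre-negative littermates given the same virus lack signal.

Your Ai14 recordings are probably usable, because ChAT crosses generally match virus, with almost every labeled neuron cholinergic. That has not held in every lab, so count the fraction of red cells that stain for ChAT in your recording area. Look for 95% or higher, and omit animals with plainly ectopic label. Then build each unit's parameter distribution from the verified cells.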